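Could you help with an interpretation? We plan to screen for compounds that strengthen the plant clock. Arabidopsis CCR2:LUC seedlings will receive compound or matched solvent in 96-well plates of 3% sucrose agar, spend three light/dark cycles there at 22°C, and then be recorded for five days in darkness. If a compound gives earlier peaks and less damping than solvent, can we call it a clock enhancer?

Your baseline is measured after several days of special housing. Organisms carry the effects of such periods forward, so even a perfectly matched control may be impaired. Cancer cells kept in low serum can, for unknown reasons, almost stop forming colonies in a later full-serum assay. A drug that merely preserves their ability then seems to create it.

Your three cycles in wells occupy the same position as that low-serum spell. A hit could simply be protecting seedlings from decline, and you would overstate what it does to a healthy clock.

Under your conditions, additional cycles in wells make rhythms progressively more damped and about an hour later per cycle. After three, expect roughly a quarter of controls to defy fitting. The cause is unknown. First compare solvent controls given zero to three cycles, matched for age at recording. Then use the shortest workable exposure for every group, adding seedlings to cover failures. Count each failure as a relative amplitude error of 1, the weakest value, and compare hits with freshly loaded controls as well as matched ones before claiming enhancement.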